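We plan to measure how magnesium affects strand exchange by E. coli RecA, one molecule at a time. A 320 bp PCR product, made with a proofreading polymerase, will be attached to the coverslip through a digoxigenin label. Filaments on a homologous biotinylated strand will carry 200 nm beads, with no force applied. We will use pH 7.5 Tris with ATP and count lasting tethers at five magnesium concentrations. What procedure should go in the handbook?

Short blunt duplexes are poorly captured in this assay. They give about a third as many stable tethers as tailed targets at pH 6.5, and bench experience points to almost none at pH 7.5. The PCR product could therefore leave the whole titration near background.

1. Make a 5′-digoxigenin anchor strand complementary to the invading strand, and an outgoing strand that leaves 35–40 anchor nucleotides unpaired at each end. These tails make the biggest difference to yield.
2. Gel-purify the strands, anneal the anchor and outgoing strands, and purify again, because bare anchor can capture beads without exchange.
3. Apply the target below 1 nM to BSA-blocked anti-digoxigenin glass, so that tethers are well separated.
4. Record for 15 minutes, then wash without RecA or nucleotide to remove transient complexes. Divide surviving tethers by encounters longer than 200 ms, and run a RecA-free control for background.
5. Count as products only tethers that move like a full-duplex standard, since about a third will not.
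6. Start at 10 mM magnesium acetate, where roughly 10–20% of encounters should give stable tethers, and titrate outward from there.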